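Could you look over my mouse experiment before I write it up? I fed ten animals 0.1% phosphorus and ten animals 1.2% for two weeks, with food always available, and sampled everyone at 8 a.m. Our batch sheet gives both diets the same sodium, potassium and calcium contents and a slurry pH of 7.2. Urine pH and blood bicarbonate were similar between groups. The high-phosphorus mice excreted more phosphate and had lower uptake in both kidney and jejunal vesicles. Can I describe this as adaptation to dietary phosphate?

The usual approach is to compare the two groups and credit the difference to phosphate, and its weakness is that the supplement may change other things too. Adding only a dihydrogen salt makes food more acidic, even when sodium is balanced. In that situation you would remake the diet with a monobasic and dibasic blend before interpreting the result.

Your diets, however, already agree in pH and cations, and the urine and blood measurements give no sign of unequal acid loads. That problem is absent, so go ahead with the ordinary comparison.

Calculate sodium-dependent uptake per milligram of protein, using one value per mouse for each tissue. Compare groups with Welch's t-test and report the differences with confidence intervals. Present the lower renal uptake and greater excretion as confirmation that the feeding worked.

You can call this adaptation to dietary phosphate. Include the salts, diet pH and feeding schedule in your methods. Intestinal findings vary among laboratories, so check those details before comparing yours with others, and confine your claim to vesicle transport.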